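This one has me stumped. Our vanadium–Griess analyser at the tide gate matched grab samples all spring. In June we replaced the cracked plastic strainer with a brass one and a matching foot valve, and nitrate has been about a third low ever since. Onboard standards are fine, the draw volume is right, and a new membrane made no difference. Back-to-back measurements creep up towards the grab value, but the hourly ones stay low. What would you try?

Swap both brass parts for plastic. Water standing behind the foot valve is probably picking up copper. A few µM can suppress the colour, apparently because vanadium reduces it to Cu(I), which destroys the Griess diazonium intermediate. Nitrate loss on the metal is less likely. Repeated draws flush that water out, and onboard standards bypass it.

1. Before swapping, collect the first water after an hour idle, a flushed sample and a grab. Measure each by the vanadium method, with and without a nitrate spike. Poor recovery in the first draw means interference, while good recovery with low nitrate means real loss.
2. Until the parts arrive, purge at least three to five intake volumes before each reading, and check against grabs.
3. If plastic doesn't cure it, replace the tubing, since biofilm also consumes nitrate between draws.

Flag the data since June rather than scaling them up, as the bias probably varies with salinity and standing time.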